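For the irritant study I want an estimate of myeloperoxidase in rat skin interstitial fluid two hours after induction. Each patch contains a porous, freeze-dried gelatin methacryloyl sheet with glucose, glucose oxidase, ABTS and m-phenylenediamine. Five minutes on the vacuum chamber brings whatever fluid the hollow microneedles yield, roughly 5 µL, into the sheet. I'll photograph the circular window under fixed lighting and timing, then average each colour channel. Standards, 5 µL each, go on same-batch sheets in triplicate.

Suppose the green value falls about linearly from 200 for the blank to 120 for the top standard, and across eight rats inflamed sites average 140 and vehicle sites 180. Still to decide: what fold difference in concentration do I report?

Your signal is the drop from the blank, which is 60 for inflamed sites and 20 for vehicle sites. On a linear curve spanning 80, these correspond to 75% and 25% of the top standard. Both lie within the range where the standards show no saturation or reagent exhaustion.

Extracted volume deserves a thought, because swollen skin may yield more fluid. Even if colour tracked total enzyme delivered, equal concentrations would need a threefold volume difference, such as 7.5 against 2.5 µL, to give this result. That is hard to square with yields of roughly 5 µL. A 20% imbalance would move the ratio only to about 2.5 or 3.6, and extra fluid also dilutes the reagents, which tends to offset the extra enzyme.

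Tissue antioxidants could also consume some oxidised dye. As rough estimates, 50 to 100 µM in 5 µL supplies 0.25 to 0.5 nmol, against a few nanomoles of dye for clear colour. That could trim the weaker signal and inflate the ratio somewhat, but is unlikely to create the difference.

Report approximately threefold higher myeloperoxidase at inflamed sites, calculated as (200 − 140)/(200 − 180), and describe it as an activity-based estimate.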